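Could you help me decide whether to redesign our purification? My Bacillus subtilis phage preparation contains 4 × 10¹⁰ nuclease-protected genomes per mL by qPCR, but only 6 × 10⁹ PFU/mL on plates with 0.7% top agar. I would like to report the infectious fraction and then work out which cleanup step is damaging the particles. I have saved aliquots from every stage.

Your infectious fraction depends directly on the plaque count, and 0.7% top agar can make that count severalfold too low. Settle this before changing the purification.

Retiter in 0.3% bacteriological agar on a 1.5% base, with 0.2% and 0.5% alongside, since the effect may differ for your phage. Use duplicate plates on three independent occasions, with matching host density, overlay volume and incubation. Resist substituting agarose for a cleaner measurement. At an equally low concentration, it can reduce counts and cut plaque width by half or more.

Calculate PFU/mL as plaques ÷ (mL plated × dilution), and compare the log titers. If 0.2% gives no clear gain over 0.3%, recovery has leveled off, and you can divide the 0.3% titer by your genome concentration. Report this as the plaque-forming fraction under those conditions, because even a plateau may miss some infectious particles.

If a worrying gap remains, assay all your saved aliquots by qPCR and with that same overlay, and look for the stage where the ratio falls.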